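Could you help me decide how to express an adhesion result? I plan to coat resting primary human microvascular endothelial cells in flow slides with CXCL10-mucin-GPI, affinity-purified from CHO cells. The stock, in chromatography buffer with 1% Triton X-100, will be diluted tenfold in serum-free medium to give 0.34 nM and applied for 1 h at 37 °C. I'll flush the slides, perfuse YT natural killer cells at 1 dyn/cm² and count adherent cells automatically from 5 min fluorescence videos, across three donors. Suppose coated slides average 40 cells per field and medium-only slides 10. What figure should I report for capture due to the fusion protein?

Subtraction gives 30 extra cells per field, a fourfold increase, but this measures the fusion protein's effect only if the rest of the coating solution is harmless.

A tenfold dilution of 1% Triton X-100 leaves 0.1%, or about 1.6 mM. That is roughly seven times the critical micelle concentration and is a concentration routinely used to permeabilize cells within minutes. After an hour at 37 °C, without serum to bind detergent, the endothelium will be dead and largely extracted or detached. Flushing cannot reverse this. YT cells could then stick to exposed matrix, cytoskeleton, DNA or the slide, and automated counting of fluorescent cells would not reveal the damage. The medium-only slides retain an intact, resting monolayer, so the comparison is between entirely different surfaces.

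Insertion of a GPI-anchored protein might also activate endothelium regardless of its chemokine domain. At 0.34 nM this is probably a small effect, and it is irrelevant while the cells are being lysed.

No figure for capture by the fusion protein should be reported from these counts. The detergent must first be removed or reduced to a demonstrably tolerated level, roughly 0.001% as a starting point, which may require a more concentrated protein stock. The repeat should confirm monolayer coverage, membrane integrity and surface incorporation, and include both matched buffer and an irrelevant GPI-anchored protein prepared in the same way. The figure to report is then the excess of adherent cells over that protein control for each donor, with CXCR3 blockade testing whether capture depends on the chemokine.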